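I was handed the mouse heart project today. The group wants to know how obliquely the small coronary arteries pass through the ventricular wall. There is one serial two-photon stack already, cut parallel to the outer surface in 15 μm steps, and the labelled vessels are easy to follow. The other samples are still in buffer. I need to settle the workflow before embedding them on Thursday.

The usual first move would be to cross-correlate neighbouring planes and trace the vessels. But that would pull oblique arteries upright. I can't trust the raw stack either, since barely visible slips can total a few hundred microns in one direction. That figure is from one group's machine, so I need ours.

I need something that cannot be oblique, which means spheres. On Thursday I'll add 90 μm fluorescent agarose beads around the tissue, aiming at a few hundred per plane. I'll fit their centres, drop doubtful fits and link nearest neighbours across cuts.

Each link measures the difference between two plane offsets. I'll solve for all offsets together, pinning the first at zero and minimising the squared mismatches, each divided by the sum of its two centre variances. After doing both axes, I can calculate tilt as arctan[(Δy − Δd_y)/Δz], where Δd_y is the offset change along the vessel.

I'll reserve some beads to check that they come out vertical. The old stack has no independent reference, so its angles stay provisional.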